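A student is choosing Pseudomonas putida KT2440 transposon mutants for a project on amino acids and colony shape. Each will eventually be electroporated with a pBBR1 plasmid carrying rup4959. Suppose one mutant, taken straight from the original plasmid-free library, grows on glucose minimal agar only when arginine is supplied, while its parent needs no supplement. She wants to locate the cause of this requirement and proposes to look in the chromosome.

**1. When could the cyclase plasmid confuse the interpretation of a mutant?**

It could do so when the trait depends on that plasmid, as crinkling does. Certain pBBR1 rup4959 constructs reportedly appear rearranged in P. putida following electroporation, but not following mating. A smooth transformant therefore needs its plasmid checked and replaced before the chromosome is blamed.

**2. Does that concern touch the arginine requirement?**

No. The requirement is present in cells that have never received the construct. There is nothing to cure, and a delivery that has yet to take place cannot explain their growth. Her chromosomal interpretation is right.

**3. How should she identify the gene?**

She should sequence outward from the transposon, align the flank to the KT2440 genome and see whether the insertion affects arginine biosynthesis. She should then supply an intact copy of the candidate gene and test growth without arginine, alongside the parent and an empty-vector control. Clear rescue would support the assignment. Her next job is to map the insertion directly from the library stock.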